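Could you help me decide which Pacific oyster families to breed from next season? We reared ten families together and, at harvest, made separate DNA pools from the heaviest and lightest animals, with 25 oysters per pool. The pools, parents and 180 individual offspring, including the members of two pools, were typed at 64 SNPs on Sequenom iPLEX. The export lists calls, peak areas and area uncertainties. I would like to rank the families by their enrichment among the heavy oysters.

Your ranking depends on the pool frequencies, so start with the peaks. Absent alleles often receive a little area, which makes raw ratios scatter homozygotes inward.

First subtract each peak's uncertainty: x = area_A − uncertainty_A and y = area_B − uncertainty_B. Drop assays with x + y below about 3, zero any remaining negatives, and compute p = atan2(y, x)/(π/2) in radians. Homozygote clusters can tighten markedly while heterozygotes barely move. Evidence for this is limited, so plot both versions and check that rare alleles survive.

Next, find each SNP's AA, AB and BB means in called individuals. Map these to 0, 0.5 and 1, interpolate each pool linearly, and clamp at the ends. A heterozygote-only correction would leave displaced homozygotes uncorrected. Verify the frequencies using your two pools with typed members.

Finally, fit pool frequencies to each family's parental mean frequencies by nonnegative least squares, weighting SNPs by the squared Welch t between the bracketing clusters. Rescale contributions to sum to one and rank the heavy-minus-light differences. With 64 SNPs, treat close ranks as ties.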